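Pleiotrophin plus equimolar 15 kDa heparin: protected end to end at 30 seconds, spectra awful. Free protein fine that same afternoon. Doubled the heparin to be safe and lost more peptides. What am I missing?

You probably need less heparin. Pleiotrophin is very basic, with two heparin-binding domains, and a 15 kDa chain can hold several copies, so even an equimolar mixture can form aggregates or condensed droplets. That buries surfaces everywhere and hinders digestion, so don't read the protection as a footprint.

Doubling the heparin probably left you in the bridging range while sending more polyanion into the quench, where it stays charged and captures basic peptides.

Try five proteins per chain, alongside 2:1 and free protein. Label for 30 seconds or less, since local protection may show only early. This doesn't work for every protein, so confirm binding in your buffer and check that coverage returns. Keep the least heparin giving reproducible local protection.

Spin each mixture at labeling concentrations for ten minutes at 16,000 g and run supernatant and pellet on a gel. Light scattering will catch clusters too small to pellet. Separately, add heparin to free protein only at the quench. If peptides vanish there, the workup needs fixing too.

If protection stays global, use a defined heparin hexasaccharide or octasaccharide, about 1 µM protein and 150 mM NaCl. Try 10, 30 and 100 µM sugar during labeling, and keep the lowest concentration at which local protection plateaus. Either way, quench to about 2 M guanidine hydrochloride with 200 mM TCEP for the disulfides, adding protamine if recovery stays poor. Include a five second point, since the flexible tails exchange quickly.

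If even short fragments aggregate, try 250 to 300 mM salt and confirm that binding survives. Failing that, pleiotrophin is small enough for an NMR titration.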